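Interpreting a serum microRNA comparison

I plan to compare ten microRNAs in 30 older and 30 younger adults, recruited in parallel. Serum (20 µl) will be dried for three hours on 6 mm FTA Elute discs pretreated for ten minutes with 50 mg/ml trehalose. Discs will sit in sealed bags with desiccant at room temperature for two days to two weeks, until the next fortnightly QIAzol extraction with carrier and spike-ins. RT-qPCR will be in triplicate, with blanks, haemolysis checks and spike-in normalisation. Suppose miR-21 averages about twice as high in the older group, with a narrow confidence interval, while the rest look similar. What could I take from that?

My first thought is whether the discs could create the difference. Spike-ins added at extraction cannot correct for RNA left on the paper, so absolute concentrations may read low. But both groups get the same treatment, and trehalose should help protect the RNA and ease its release. Recovery would have to differ twofold by age, for miR-21 alone, which I find implausible.

Then I consider the wait of two days to two weeks. To explain the result, miR-21 would need to decay substantially and selectively, and the younger samples would need to wait systematically longer. Desiccated microRNA on a denaturing card should be fairly stable over that period, and parallel recruitment should spread waiting times across both groups. A plot against storage time is an easy confirmation, but I expect little there.

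Finally, I ask what else accompanies age. Kidney function, inflammation, medication and platelet release during clotting can all affect circulating miR-21. These could contribute meaningfully, but they bear on why serum levels differ, and would leave the measurement valid. The nine similar microRNAs and the haemolysis checks argue against a general handling effect.

I would take the result at face value: serum miR-21 is about twice as high in these older adults, assuming the same clotting and spinning routine for everyone. I would report it as a relative, age-associated difference, without claiming that ageing itself causes it or identifying its tissue of origin.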